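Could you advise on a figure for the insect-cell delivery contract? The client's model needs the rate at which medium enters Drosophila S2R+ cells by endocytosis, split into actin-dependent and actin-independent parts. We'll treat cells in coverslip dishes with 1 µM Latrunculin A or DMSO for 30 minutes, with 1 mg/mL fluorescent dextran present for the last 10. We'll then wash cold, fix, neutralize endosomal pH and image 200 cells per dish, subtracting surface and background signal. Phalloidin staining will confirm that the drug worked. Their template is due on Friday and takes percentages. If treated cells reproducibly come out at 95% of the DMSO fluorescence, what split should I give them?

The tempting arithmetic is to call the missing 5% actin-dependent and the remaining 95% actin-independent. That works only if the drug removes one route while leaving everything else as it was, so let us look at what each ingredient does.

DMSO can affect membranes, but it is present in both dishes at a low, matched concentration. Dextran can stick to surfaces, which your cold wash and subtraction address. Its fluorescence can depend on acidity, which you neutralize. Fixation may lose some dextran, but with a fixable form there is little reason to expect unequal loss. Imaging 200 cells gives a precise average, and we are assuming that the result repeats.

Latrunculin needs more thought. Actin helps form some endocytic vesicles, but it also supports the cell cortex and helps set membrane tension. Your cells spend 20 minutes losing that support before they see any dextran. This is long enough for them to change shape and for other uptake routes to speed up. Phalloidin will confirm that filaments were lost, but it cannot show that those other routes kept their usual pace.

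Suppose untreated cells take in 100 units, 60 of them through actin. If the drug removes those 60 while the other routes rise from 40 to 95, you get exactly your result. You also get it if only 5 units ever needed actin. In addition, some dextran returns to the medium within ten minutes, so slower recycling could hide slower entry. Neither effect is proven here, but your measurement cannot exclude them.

During the pulse, dextran enters in vesicles and reaches endosomes, and some is carried back out while more arrives. At first the cell holds nearly everything it has taken in. Later its brightness depends increasingly on how fast it empties. So how early must we look to see entry alone? Early enough that little has left, which also separates our two suspects, since extra uptake by other routes would still be present then, whereas the benefit of slower recycling would not.

The time needed and the size of the effect are things only experiments can tell us, and the findings so far are sparse. In S2R+ cells, much of the fluid leaves within a few minutes, and latrunculin hinders its departure. A pulse of about one minute usually uncovers a loss of at least half the uptake, which longer labelling conceals.

Do not enter 5% and 95%, as that risks greatly understating the role of actin. Rerun the comparison with dextran present for only the last minute of the 30, timing each dish individually, and take your percentages from that. If Friday comes first, mark them as pending.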